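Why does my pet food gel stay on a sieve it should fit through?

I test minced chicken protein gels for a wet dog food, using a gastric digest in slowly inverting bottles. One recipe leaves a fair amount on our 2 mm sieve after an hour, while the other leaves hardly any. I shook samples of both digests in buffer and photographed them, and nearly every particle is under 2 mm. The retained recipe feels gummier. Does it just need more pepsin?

Check for clumps before changing the enzyme. Gummy particles can cling together in an inverting bottle and be caught as a mass. Shaking them in buffer would have undone that before you took the picture.

Run a spare bottle, tip it softly into a tray, and take the photo immediately without adding anything. Rock the tray to spot joined particles. Switch off watershed, size each joined mass with d = 2√(area/π), and work out what percentage of the area lies in objects over 2 mm. Then shake that same sample in buffer and image it again. If the first area-weighted median exceeds the second by more than your repeat-to-repeat variation, clumping is likely. Your other recipe, if it is not sticky, shows how much comes from simple overlap.

There is little direct evidence behind this two-photo test, so confirm it by photographing the unrinsed sieve residue and seeing whether it disperses into undersized particles. Assay free amino groups as well, since a well-hydrolysed gel can still be held back. More vigorous mixing may make the retention disappear.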